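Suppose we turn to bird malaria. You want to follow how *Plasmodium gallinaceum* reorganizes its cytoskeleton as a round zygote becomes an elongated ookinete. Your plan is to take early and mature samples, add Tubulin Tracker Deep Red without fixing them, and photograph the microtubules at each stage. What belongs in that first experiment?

Split the mature sample, give half 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and stain both halves beside your early cells. Why bother? In cultured *Plasmodium berghei*, the mature ookinete's membrane largely keeps this dye out, so microtubules can seem to vanish. Brief permeabilization reveals them, though only in some cells. Findings vary between labs, and yours is another species, so you need to check. Count the labeled cells in each half, and adopt the treatment if it reveals microtubules that direct staining misses.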